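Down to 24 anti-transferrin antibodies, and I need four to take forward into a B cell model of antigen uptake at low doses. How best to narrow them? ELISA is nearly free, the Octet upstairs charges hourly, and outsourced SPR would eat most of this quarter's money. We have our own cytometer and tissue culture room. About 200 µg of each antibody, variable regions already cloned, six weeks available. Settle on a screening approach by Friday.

I'll use ELISA to remove the failures, express the rest as B cell receptors, and choose the final four by binding and uptake on cells. SPR isn't worth the money. Soluble affinity separates strong binders from very weak ones, but antibodies within severalfold of each other may change order as receptors.

In week one, I'll titrate all 24 by ELISA and check competition with soluble transferrin, including the apo, holo and bovine forms. That catches antibodies that only see coated antigen or would be blocked by serum. Weeks two to four go to moving the survivors into the membrane receptor vector in parallel and making bulk transduced pools, including a nonbinding control.

Week five is for binding and uptake, using 0.01 to 100 nM fluorescent transferrin for 10 and 30 minutes at 37°C, with controls on ice, each with and without an acid wash to remove surface signal. I'll also follow dissociation on ice in excess unlabeled transferrin. I'll compare at matched receptor expression, staining with a Fab to avoid crosslinking, and take the three best at low dose plus one weaker comparator, leaving week six for a repeat.

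The main trap is the cells' own transferrin receptor, CD71, which could swamp uptake through the BCR. Before Friday, I'll run that titration on untransduced cells in serum-free buffer with transferrin-free BSA. If background is high, I'll try an antibody that blocks transferrin binding to CD71, or iron-free transferrin if my candidates recognize it. Excess unlabeled transferrin would block both routes.

If there are too many survivors to transfer, I'll book one Octet session. I'll capture each antibody at about 5 µg/mL on anti-Fc sensors and run 10 and 100 nM holotransferrin, allowing five minutes on and ten off, with a buffer reference. Keeping transferrin in solution avoids avidity. With plates prepared beforehand, this should take about three hours and under 10 µg of each antibody. I'll drop only the much weaker binders, saving one as the comparator, and follow the cells if the rankings disagree. If the Octet is booked, competition ELISA will do for that cut.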